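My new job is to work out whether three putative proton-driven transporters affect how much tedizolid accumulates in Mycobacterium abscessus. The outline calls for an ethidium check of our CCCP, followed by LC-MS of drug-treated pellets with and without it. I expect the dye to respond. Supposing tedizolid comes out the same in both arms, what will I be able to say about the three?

I could say very little about them. Linezolid in this species can show no CCCP response even though knocking down the MmpL protein MAB_2303 raises it. Tedizolid need not behave alike, but I should check before crossing anything off.

First I'll make the control comparable by testing dye and drug from one culture, with and without CCCP, at the drug assay's density, medium and timing. An unresponsive dye would send me to lower densities or a dose series.

The main thing I need is three inducible CRISPR interference strains, checked for sensitization, plus uninduced, non-targeting and related non-hit controls. After 18–24 hours of depletion, I'll expose cells at OD600 7.5 to 20 µM tedizolid for four hours and wash twice cold. My readout is pellet signal / (initial medium signal × optical density), with both signals corrected by an internal standard, compared across biological replicates.

Any rise should reverse with the guide-resistant operon and persist with a similarly expressed, predicted inactive copy. That would justify "limits accumulation", though not "pumps tedizolid".

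I'll order guides for all three and record any flat comparison simply as "no detectable CCCP effect".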